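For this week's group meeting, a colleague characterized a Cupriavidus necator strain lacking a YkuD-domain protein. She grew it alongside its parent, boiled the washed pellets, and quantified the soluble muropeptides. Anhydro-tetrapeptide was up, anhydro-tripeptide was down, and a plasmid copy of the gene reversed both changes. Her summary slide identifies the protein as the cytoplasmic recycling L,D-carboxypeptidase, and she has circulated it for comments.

Change the conclusion to "alters the stem balance of turnover products" until three further results are available. A wall deprived of a periplasmic L,D-transpeptidase also sheds tetrapeptide-rich fragments, and the plasmid would rescue either defect.

She should check whether UDP-MurNAc-tetrapeptide builds up, whether digested sacculi retain their 3-3 cross-links, and whether deleting the importer gene ampG from both strains equalizes their anhydro-tetrapeptide in cells and supernatant. Three positive answers would support her slide, while the opposite answers would favor a transpeptidase. Evidence across species is thin, so she should also test the purified enzyme.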